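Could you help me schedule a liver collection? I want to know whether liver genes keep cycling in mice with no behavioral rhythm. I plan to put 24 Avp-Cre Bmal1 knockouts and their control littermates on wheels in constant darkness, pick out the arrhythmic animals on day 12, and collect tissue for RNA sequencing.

Day 12 is too early to choose. In one such line, most mice lose detectable wheel rhythms after about 10 to 20 days of darkness, yet most appear weakly rhythmic under motion sensors. Whether that gap reflects the assay or different cohorts and scoring is unsettled.

Record about four weeks, comparing genotypes on the same assay over the final seven days. Results differ between labs, so first test your line with and without wheels, using motion sensors throughout. Label the livers as coming from a behaviorally arrhythmic line only if wheel-free mutants also lose their rhythm.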